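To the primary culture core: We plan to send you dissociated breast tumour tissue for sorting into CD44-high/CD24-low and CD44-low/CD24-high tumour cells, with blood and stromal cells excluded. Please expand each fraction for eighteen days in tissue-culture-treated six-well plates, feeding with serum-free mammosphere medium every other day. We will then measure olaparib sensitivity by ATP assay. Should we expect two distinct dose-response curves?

Reply: That depends on whether a medium chosen for enriching floating cells can also maintain attached ones. Enrichment may only mean that the unwanted cells die. It tells you little about what the survivors will produce on a different surface, and it bodes badly if those unwanted cells are now your control.

In ras-transformed mammary epithelial cells, attached stem-like cells in mammosphere medium can generate epithelial CD44-low/CD24-high cells within two weeks, while the sorted non-stem fraction dies. Both can stay true to type for about a month in supplemented medium with serum. The cause is unknown and findings vary between labs, so for your primary cells this is only a suspicion. If it applies, your stem-like curve would come from a mixture, probably understating any difference, and there might be no second curve.

We suggest a 14-day pilot with both fractions attached in each of two media. One would be yours, and the other DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. We would compare viability, morphology and CD44/CD24 profiles, expand only in a medium that preserves both fractions, and stain again on the day you add olaparib.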